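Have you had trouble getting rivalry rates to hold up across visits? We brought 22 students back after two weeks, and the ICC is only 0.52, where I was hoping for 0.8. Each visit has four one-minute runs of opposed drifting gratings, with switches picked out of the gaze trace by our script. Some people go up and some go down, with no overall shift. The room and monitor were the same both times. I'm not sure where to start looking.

I'd start with the amount of data, since four minutes is short for a stable rate. Correlate odd and even runs within each visit and apply the Spearman-Brown correction.

If that is low too, record 10 to 12 minutes after a discarded practice run. If it is high, inspect the traces of the biggest movers, because tracking quality can differ by visit and scripts can count blinks or fast phases as switches. Mask those and divide by usable time. If the traces are clean, standardise stereoscope alignment, instructions, time of day and caffeine. Adding button reports for a few returners will separate scoring errors from real change.

With 22 people, your interval is roughly 0.15 to 0.77, and similar rates across students also lower the ICC, so check the absolute differences too.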